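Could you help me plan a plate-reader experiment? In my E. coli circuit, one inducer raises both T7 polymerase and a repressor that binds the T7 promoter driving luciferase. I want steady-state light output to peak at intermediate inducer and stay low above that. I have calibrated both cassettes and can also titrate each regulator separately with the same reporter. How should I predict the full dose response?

Expect that light may climb again at high induction. Ordinary competition models miss a leak that survives saturating repressor and grows with x = T/K_A, polymerase level over the core's activation constant.

Use G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx. Titrate polymerase alone for background β, maximum α, K_A and m. At fixed strong drive, raise repressor R until output plateaus while R still rises. Fit K_R and n, and take the operator's coefficient δ = (floor − β)/x. Insert both calibrated levels at each dose, and verify the highest experimentally. If δx is too large, weaken the core or reduce polymerase.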